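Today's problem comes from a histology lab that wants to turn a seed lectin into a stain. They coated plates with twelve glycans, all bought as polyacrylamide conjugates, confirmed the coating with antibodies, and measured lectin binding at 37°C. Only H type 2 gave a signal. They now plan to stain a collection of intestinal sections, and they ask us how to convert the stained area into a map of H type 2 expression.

That map depends on the lectin ignoring the other eleven glycans, and we don't yet know that it does. A glycan can look negative on one carrier and bind on another, because conjugates differ in spacer, core sugars, density and adsorption. The antibodies showed that the sugars were present, but a lectin may need them presented differently. Any ligand missed on the plate could be labelled H type 2 in the tissue.

So before you cut sections, get all twelve glycans on both polyacrylamide and human serum albumin, along with each bare carrier. Flag any sold in only one form. Write down each product's structure, spacer and loading, and include the precursor chain where you can, since a truncated epitope may fail.

Coat the two forms side by side at about 10 µg/ml, verify coating, and titrate the lectin at both 37°C and 4°C, where weak binding may emerge. Subtract the matching bare carrier, and compare glycans only within a carrier.

Next, try natural material, such as phenotyped secretor and nonsecretor saliva. It contains mixtures, so it can support an assignment without proving it. Confirm each hit by preincubating the lectin with soluble conjugate, starting near 400 µg/ml, with a non-binding conjugate as your control.

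How do you read all this? A reproducible, specific signal on either carrier counts, and you name the carrier and temperature. If the carriers disagree, show both, unaveraged, and call the binding presentation-dependent. Say "no detectable binding" only when both fail at both temperatures with working controls. A negative from one carrier, or one that saliva contradicts, stays unresolved.

Direct evidence for such misses is thin, so I can't tell you how common they are or that albumin is better. Your paired wells will check this lectin. If a second ligand appears, the stain alone cannot map H type 2.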